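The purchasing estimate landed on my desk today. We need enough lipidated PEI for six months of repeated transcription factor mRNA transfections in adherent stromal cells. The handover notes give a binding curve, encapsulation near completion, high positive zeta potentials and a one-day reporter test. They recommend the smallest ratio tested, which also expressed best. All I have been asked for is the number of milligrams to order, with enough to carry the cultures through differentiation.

Polymer mass equals RNA mass per dose times the number of doses times the mass ratio, plus waste. The ratio is the term I cannot trust yet, because we have no sizes. Lean mixtures of this sort can aggregate even when fully bound and above +40 mV. That would probably dump extra material on the cells, explaining the expression while threatening survival more than a richer mixture would.

Before ordering, I will fix the RNA dose and size complexes at the recommended ratio and at two, four and eight times the binding plateau, after our normal incubation. Anything micron-scale gets remade at pH 5.4 with the same amounts. If diameter drops and viability rebounds, with buffer-only and polymer-only wells for comparison, I will treat aggregation as the likely problem.

Then I will budget for the dispersed, tolerated ratio that differentiates cells best, which could double or quadruple the order. Evidence outside a few cancer lines is lacking, so I must also check whether free polymer harms our cells over repeated doses.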